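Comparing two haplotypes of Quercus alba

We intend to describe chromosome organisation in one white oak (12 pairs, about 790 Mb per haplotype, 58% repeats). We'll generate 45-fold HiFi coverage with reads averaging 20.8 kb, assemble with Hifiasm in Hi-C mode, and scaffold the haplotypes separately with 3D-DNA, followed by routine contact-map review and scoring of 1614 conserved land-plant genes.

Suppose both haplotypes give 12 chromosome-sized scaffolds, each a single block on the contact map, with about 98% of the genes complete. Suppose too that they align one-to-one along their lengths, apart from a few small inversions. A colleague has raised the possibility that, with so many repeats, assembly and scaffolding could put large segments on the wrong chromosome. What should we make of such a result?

Repeats cause misjoins mainly when reads cannot span them or tell their copies apart. Accurate 20.8 kb reads, at roughly 22-fold coverage per haplotype, resolve most plant transposons, leaving trouble chiefly in long arrays such as centromeric satellites and ribosomal DNA.

Could a large segment still end up on the wrong chromosome unnoticed? Hi-C contacts are much more frequent within chromosomes than between them, so a misplaced segment would show weak contact with its supposed neighbours and a strong patch of contact with its true chromosome. That would break the single blocks seen on review. The same mistake would also have to occur in both separately scaffolded haplotypes to preserve their one-to-one alignment. The 98% gene score says little about placement, but the maps and alignment together make such an error very unlikely.

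The result should be accepted as two essentially complete, chromosome-scale haplotypes. This oak has 12 collinear chromosome pairs, with a few small apparent inversions and no sign of large exchanges between chromosomes.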